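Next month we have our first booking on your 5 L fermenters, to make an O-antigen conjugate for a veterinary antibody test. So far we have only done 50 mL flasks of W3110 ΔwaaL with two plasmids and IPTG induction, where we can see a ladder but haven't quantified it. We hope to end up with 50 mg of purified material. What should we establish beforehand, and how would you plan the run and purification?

Measure your purified yield first, because it decides whether one run is enough. Getting 50 mg from about 3.5 L at 30% recovery requires roughly 50 mg/L in the culture, which is ambitious. Decide also whether you mean protein or total conjugate mass.

Quantify conversion this week on an unsaturated anti-carrier blot, as ladder signal divided by ladder plus unmodified carrier. If it is high, keep your host. If it is low, try deleting wbbH through wbbL before tuning induction, provided your pathway borrows none of these enzymes. W3110 ΔwaaL retains this part of its native O-antigen cluster, which can suppress glycosylation in some systems. The benefit is not assured, so compare conversion and conjugate sugar per litre in both hosts before choosing one.

This month, purify from 1 L of flask culture of your chosen host and record conjugate per gram of cells, using BCA and Coomassie densitometry. Confirm the ladder with both anti-carrier and O-specific antibodies, and test the product against positive and negative sera. Compare 0.1 and 1 mM IPTG at 25 and 30 °C, check retention of both plasmids, and freeze a seed bank.

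For the first run, I would use a modest fed-batch in buffered glycerol and yeast extract medium with both antibiotics. Inoculate at 2 to 5%, grow at 30 °C and pH 7.0, and hold dissolved oxygen above 30%. Start a limiting glycerol feed when the oxygen reading spikes, induce at OD600 10 to 15 using your best flask conditions, and harvest 16 to 20 hours later. Sample every few hours, since glycosylation can fall as biomass rises. A simple batch in Terrific Broth is safer if your flask yield is already sufficient.

Assuming a His-tagged carrier, extract by osmotic shock, then remove EDTA by diafiltration before nickel chromatography. Homogenisation is easier with a large pellet but releases more contaminants. Wash with 20 to 30 mM imidazole and elute at 250 to 300 mM. Follow with anion exchange to remove unmodified carrier, adding size exclusion if needed. Process a tenth of the harvest first, freeze the remainder, and keep every fraction.

Make some unglycosylated carrier as an assay control too, because animal sera often react with E. coli contaminants or the carrier itself. Reserve centrifuge time and a provisional second run now, and check your coating requirement: at 100 ng per well, 10 mg coats about 1,000 plates.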